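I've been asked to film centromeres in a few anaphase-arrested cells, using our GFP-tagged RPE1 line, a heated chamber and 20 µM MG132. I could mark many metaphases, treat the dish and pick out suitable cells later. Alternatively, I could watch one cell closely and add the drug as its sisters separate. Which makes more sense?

Last-moment dosing gives a drug very little time, and a slow response would then look like none. That's the trouble in Drosophila S2 cells, which exit normally if dosed at onset, probably because uptake is slow. There I'd treat a cohort and keep cells separating about 30–60 minutes later.

But that problem depends on a long lag, and RPE1 cells don't have one. They arrest when given 20 µM at onset or 1–2 minutes before, so treating well ahead would mostly strand them in metaphase. I'll take the second way, with the pipette loaded, and add the drug as the sisters part, since 1–2 minutes afterwards is too late.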